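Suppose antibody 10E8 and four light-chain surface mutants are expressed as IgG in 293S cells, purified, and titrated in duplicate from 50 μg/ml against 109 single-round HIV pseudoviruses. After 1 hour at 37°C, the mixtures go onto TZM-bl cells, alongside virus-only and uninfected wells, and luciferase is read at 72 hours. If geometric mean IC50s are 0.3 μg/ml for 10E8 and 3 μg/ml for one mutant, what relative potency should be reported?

TZM-bl cells make luciferase when an entering virus supplies Tat, so the signal, scaled between the uninfected and virus-only wells, measures the infection that escaped the antibody. The IC50 is the concentration that halves this signal, and potency varies inversely with it. Because both geometric means come from the same panel, their ratio equals the geometric mean of the individual fold changes.

The 50 μg/ml ceiling could compress that ratio if many viruses escaped the mutant and were assigned the top concentration. However, 10E8 neutralizes nearly all strains, and the mutant's mean is still about 17-fold below the ceiling, so a minority of capped values should shift the estimate only modestly.

The relative potency is therefore 0.3/3, or 0.1. Report that the mutant is about tenfold less potent than 10E8, with geometric mean IC50s of 3 and 0.3 μg/ml respectively. Give a confidence interval from the paired log IC50 differences, along with the number of viruses each antibody neutralized below 50 μg/ml.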